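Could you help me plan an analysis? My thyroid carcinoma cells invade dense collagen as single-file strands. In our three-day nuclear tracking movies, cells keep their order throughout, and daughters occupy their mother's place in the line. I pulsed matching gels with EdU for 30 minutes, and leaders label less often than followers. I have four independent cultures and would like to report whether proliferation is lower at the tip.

Your EdU comparison is suitable. It becomes misleading when cells copy their DNA as followers and then overtake their neighbors during G2, dividing at the front. Reports of that behavior are mixed, so it needs checking by tracking in each system. Your movies already supply that check. Because the cells keep their order, a follower in S phase cannot become the leader before it divides.

Proceed with the ordinary analysis. Identify the leader in each strand from the full image stack, and apply the same EdU threshold to leaders and followers. Within each culture, divide the number of labeled nuclei by the total number of nuclei for each group. Then calculate the leader-minus-follower difference for each culture, and report the mean with a confidence interval. Your sample size is four, since strands from one culture are not independent replicates.

If the difference holds across cultures, report lower proliferation at the tip, with the usual assumption that S phase lasts about equally long in both groups. You do not need extra phase markers for this question.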